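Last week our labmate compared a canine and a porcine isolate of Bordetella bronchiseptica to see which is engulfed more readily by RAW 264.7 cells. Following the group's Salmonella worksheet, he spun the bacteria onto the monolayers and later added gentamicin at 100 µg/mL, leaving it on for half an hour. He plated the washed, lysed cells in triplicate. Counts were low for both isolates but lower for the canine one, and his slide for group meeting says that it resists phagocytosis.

That slide may credit phagocytosis with a difference that comes from antibiotic killing or macrophage death. A dose suited to Salmonella can leave B. bronchiseptica alive outside the cells after half an hour. Since as little as one bacterium in ten thousand may be recovered from inside, survival of one in a thousand outside can overwhelm the measurement. The porcine isolate might simply withstand the drug better. Alternatively, the canine isolate might damage more macrophages, allowing gentamicin in and lowering its count.

His first and most important job is to establish complete killing. For each isolate, he should put a full inoculum into assay medium without cells and treat it with 0.25, 0.5, 1 or 2 mg/mL for 30 minutes at 37 °C. After washing away the antibiotic, he should plate all the material and select the lowest concentration that leaves no colonies on repeated attempts. About 1 mg/mL is a reasonable expectation, made with 20 µL of 50 mg/mL stock in each final mL. That value is not established across isolates, so his own plates must decide.

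He should then repeat the infection with no spin, using about 100 bacteria per macrophage for an hour. Forced contact accelerates injury, which can appear within 20 minutes. After the 30-minute treatment, he should assay the medium for lactate dehydrogenase. Release above that of uninfected wells calls for fewer bacteria or a shorter infection. Otherwise he can wash, lyse in 0.5% Triton X-100, plate, and report 100 times the recovered count divided by the input count.

Before remaking the slide, he should confirm that background, estimated as input times the fraction surviving without cells, is well below every recovered count. Adding 40–100 nM bafilomycin A1 alongside gentamicin in extra wells will reveal lysosomal losses if counts rise. Finally, inside-versus-outside staining should confirm the ranking, because a high dose might also reach engulfed bacteria.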